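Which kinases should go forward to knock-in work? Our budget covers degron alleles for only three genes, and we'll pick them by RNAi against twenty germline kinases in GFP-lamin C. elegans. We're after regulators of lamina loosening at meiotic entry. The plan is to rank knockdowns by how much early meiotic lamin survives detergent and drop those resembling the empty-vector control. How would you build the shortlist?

Don't drop any gene until you have looked at unextracted gonads. Normally, the ratio of lamin at the nuclear rim to lamin in the interior goes down as worm germ cells start meiosis. Some partial phosphorylation mutants lack this change although their lamin extracts much like wild type's. RNAi often leaves some kinase activity, so your knockdowns might do likewise, and your filter would discard genes you want. Checking viability won't protect you, since a lamin mutant with this very pattern is viable.

I would build the list this way:

1. For each knockdown and the empty-vector control, image about five unextracted gonads from the same tagged strain. Capture single confocal planes of mitotic and transition-zone nuclei.
2. Hide the gene names. Subtract background, then divide rim intensity by interior intensity in each nucleus.
3. Reduce each gonad to one number by dividing its mean transition-zone ratio by its mean mitotic ratio.
4. Check that the controls come out under 1. If they don't, sort out staging and imaging before ranking anything.
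5. Estimate each knockdown's difference from the control, with gonads as replicates. Where the confidence interval is wide, image more before deciding.
6. Extract a parallel set in PBS with 0.5% Triton X-100 for 5 min, fix for 10 min in 2% formaldehyde, and image within 24 h. Report early meiotic rim signal as a percentage of the mitotic value. Leave out later nuclei, since control lamin is resistant again by mid-pachytene.

Knockdowns that block both changes are strong hits, which is the pattern seen when CHK-2 is lost. Those with normal extraction and a shallower decline in the ratio are partial hits. Those matching the control on both have no detectable effect in these assays under your RNAi conditions.

Put both strong and partial hits on the shortlist, repeat their RNAi, and spend the three degron alleles on the most reproducible.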